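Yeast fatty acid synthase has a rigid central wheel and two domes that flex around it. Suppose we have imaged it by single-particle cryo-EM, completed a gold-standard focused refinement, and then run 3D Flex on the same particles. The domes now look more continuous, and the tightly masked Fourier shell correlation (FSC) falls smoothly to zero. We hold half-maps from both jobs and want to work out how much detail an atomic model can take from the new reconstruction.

Recalculate the FSC without a mask, from unfiltered half-maps of both reconstructions, and read it to Nyquist.

To see why, write each half-map's Fourier coefficients as signal plus noise: F₁ = S + N₁ and F₂ = S + N₂. In each shell,

FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²).

Where signal vanishes, the numerator reduces to Re Σ(N₁N₂*), which averages zero for independent noise. However, both 3D Flex halves share one deformation model, which may correlate their noise. If that noise lies mainly in solvent, a tight mask removes it before the sum is taken. A high-frequency plateau, bump or rise found only in the flexible map's unmasked curve therefore suggests overfitting.

In that event, distrust detail at or finer than the onset. Use the flexible map only for domes resolved at clearly coarser resolution, low-pass filtered to their local resolution. Fit them with distance restraints, ignoring side chains, then refine the whole model against the focused map with reference restraints.

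This mechanism is plausible but unproven, and a clean curve cannot exclude bias.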